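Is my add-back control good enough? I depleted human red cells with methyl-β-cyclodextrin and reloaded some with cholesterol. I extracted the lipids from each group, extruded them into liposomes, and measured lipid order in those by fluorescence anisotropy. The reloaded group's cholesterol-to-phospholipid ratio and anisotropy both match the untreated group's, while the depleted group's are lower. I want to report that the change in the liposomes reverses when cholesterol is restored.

Your readings come from lipids that were dissolved, mixed and assembled into new bilayers. At a given temperature and with the same preparation, their order depends on composition. Wherever a cholesterol molecule sat on the original cell, extraction erased that history.

A content assay can mislead when the outcome is measured on intact red cells. There, add-back may restore the total while cholesterol-enriched rim domains remain missing and filterability remains poor. Such experiments need live imaging to count and locate domains before the rescue is accepted.

You measured liposomes made from extracts, so no cell rim survives in any group, and imaging the parent cells would not change your interpretation. The ordinary composition check is the right control.

Go ahead and compare the groups within each donor. Report the reloaded-minus-untreated differences in cholesterol-to-phospholipid ratio and anisotropy with confidence intervals, alongside the depleted values. State that temperature, liposome size and probe-to-lipid ratio were matched, assuming they were. You can then say that restoring cholesterol reversed the change in order of the extracted lipids.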